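Dear colleague,

An antibody grips a tagged membrane protein, and a partner comes along with it. Grip the partner instead, and the first protein often stays behind, perhaps because a tag is hidden or the complex loosens. Anyone insisting on recovery both ways will strike real subunits off the list.

People who reconstruct the nucleus from DNA contact maps face a related temptation. They delete infrequent contacts between chromosomes as noise, and thereby misplace the chromosomes that those many faint contacts position. In each case, a standard drawn from the clearest examples excludes a less obvious kind of truth.

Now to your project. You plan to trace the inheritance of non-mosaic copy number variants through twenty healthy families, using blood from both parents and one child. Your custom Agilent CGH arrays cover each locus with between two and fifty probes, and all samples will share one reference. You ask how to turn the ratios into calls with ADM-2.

You too must set an admission standard, and if you model it on the most striking positives, the modest ones will bear the losses. ADM-2 accumulates evidence across probes, making your short variants the counterparts of the one-way partners and faint contacts. One that narrowly passes in a child and narrowly fails in the mother would even look like a new mutation.

Real short variants often sit just above 6, while extended, shallow artifacts can top 8. Choosing 8 may thus halve your true calls and barely improve the list's reliability.

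Please use 6, without Fuzzy Zero, and allow two-probe intervals, provided that the absolute mean log2 ratio exceeds 0.3. Unlike the contacts, your calls must each stand alone, so require a third of the probes (two, if there are three) to reach +0.5 or −0.8. Go over every profile with a second reader, especially parental regions without calls, and test all three relatives by qPCR before describing any variant as new.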